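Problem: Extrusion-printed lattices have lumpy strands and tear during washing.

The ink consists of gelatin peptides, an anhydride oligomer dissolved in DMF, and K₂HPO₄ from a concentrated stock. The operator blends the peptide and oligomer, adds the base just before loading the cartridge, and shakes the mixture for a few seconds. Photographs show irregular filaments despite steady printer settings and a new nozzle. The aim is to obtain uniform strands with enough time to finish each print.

Change the order in which the ink is assembled before adjusting the printer. Strong phosphate throws down a white precipitate on meeting gelatin peptide. With base added last, this has to dissolve while the oligomer is reacting, which risks fixing weak regions into the strands.

Start by blending one part 0.52 M K₂HPO₄ with four parts 37.5% (w/v) peptide. Agitate well for a minimum of 30 s, and do not move on until the blend is fully transparent. Next add five parts 7% oligomer in DMF, start a timer, vortex for 5 s and load the cartridge straight away.

This recipe puts 104 mM phosphate in the premix, which allows more working time than the 174 mM used for casting. Passing cloudiness is no reason to lower it further, as the amines need base to stay reactive.

The advice against adding base last rests on the mechanism and has not been directly tested. Confirm the improvement by printing a short strand from cleared premix, and find your printing window with test extrusions and a rheometer time sweep.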